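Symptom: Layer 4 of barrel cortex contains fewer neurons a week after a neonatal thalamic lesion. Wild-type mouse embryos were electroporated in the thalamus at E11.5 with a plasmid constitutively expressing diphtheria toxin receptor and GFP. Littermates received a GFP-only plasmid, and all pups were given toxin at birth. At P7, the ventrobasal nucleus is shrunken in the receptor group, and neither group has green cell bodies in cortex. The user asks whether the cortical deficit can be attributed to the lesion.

The receptor gene was physically delivered to the thalamus of wild-type mice, so cortical neurons have no copy to express. Hidden direct killing is a concern in Cre crosses, where every cell carries the conditional receptor and a population labeled at dosing may look negative by the endpoint. No such driver history exists here, and ordinary mouse cells resist standard ablation doses. Count fixed-width strips as usual, express the result as a percentage of the toxin-treated GFP-only littermates, and read the layer 4 deficit as a consequence of the thalamic lesion.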